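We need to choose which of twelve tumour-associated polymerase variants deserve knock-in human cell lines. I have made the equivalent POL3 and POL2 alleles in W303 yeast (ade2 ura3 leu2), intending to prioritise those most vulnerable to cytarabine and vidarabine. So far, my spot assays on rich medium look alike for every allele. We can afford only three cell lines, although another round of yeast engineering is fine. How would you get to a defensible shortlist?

Hold off on ranking, because your cells probably activate too little drug to reveal differences. The crucial change is to supply the first phosphorylation for both compounds. Copying a labelling strain, with a transporter and a single kinase, adds uptake you can do without and risks weak vidarabine activation. Deoxycytidine kinase is relatively poor at that reaction, and the yeast adenosine kinase will not fill the gap.

1. Integrate one construct at LEU2 in the parent and every variant. Place human adenosine kinase (ADK) between the TEF1 promoter and CYC1 terminator, and human deoxycytidine kinase (DCK) between the ADH1 promoter and terminator.
2. Repair ade2 and ura3 separately, then move to defined plates with no thiamine, adenine, uracil or leucine. Native uptake is enough on these, which you cannot assume for rich medium. Keep thiamine out, although the idea that this derepresses transporters is only an inference.
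3. Titrate each drug on the engineered parent, a strain without the kinases and an engineered Pol δ proofreading mutant. Spot threefold dilutions and watch them for five days.
4. Begin at about 10–20 μM and settle on a dose that inhibits the proofreading control while sparing the parent. That range comes from strains also carrying hENT1 and thymidine kinase, so yours may differ. Include a higher dose too, as Pol ε proofreading mutants need more drug to respond.
5. Blot every strain for ADK and DCK, or you may shortlist a variant merely for making more kinase. Run gemcitabine as a specificity control, expecting it to inhibit proofreading mutants and parent about equally.
6. Rank variants by growth loss relative to the engineered parent, favouring those with matched expression and no extra gemcitabine sensitivity.

The pair suffices in W303, though assigning vidarabine to ADK and cytarabine to DCK rests on substrate preferences. Add hENT1 if responses stay weak despite confirmed expression.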